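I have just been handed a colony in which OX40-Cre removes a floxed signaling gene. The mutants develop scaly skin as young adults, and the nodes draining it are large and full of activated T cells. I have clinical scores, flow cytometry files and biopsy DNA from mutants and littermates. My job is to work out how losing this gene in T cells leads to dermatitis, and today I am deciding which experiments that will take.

Most people would begin by profiling mutant T cells against littermate cells. I would surely find differences, but I could not say what caused them. This Cre line also recombines across much of the epidermis and its hair follicles, even in health, so I should assume I have two knockouts in one mouse. Damaged skin can activate perfectly normal T cells.

Above all, then, I need mutant immune cells in animals whose skin has no Cre. My order of work is as follows.

1. I will breed from mothers carrying one Cre copy, avoiding frequent recombination in the male germline, and add a Rosa26 reporter.
2. I will section healthy Cre-positive skin and image that reporter. A negative OX40 stain would tell me nothing about past recombination.
3. I will sort keratinocytes and T cells and measure deletion in each. Support for the skin activity is limited to reporter images and a single floxed gene, so my allele could behave differently.
4. I will graft Cre-positive flox/flox marrow into irradiated, congenic, Cre-negative mice, with Cre-positive marrow wild-type at the target as the control. After eight to twelve weeks I will confirm chimerism and follow the skin.
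5. If residual host T cells might conceal disease, I will use Rag-deficient recipients. To exclude other blood lineages I will transfer purified T cells, plenty of them, to limit lymphopenia-driven activation.
6. I will also put wild-type marrow into mutants and controls.

If dermatitis travels with the donor cells, the T cell idea survives. If it stays with mutant hosts, I turn to keratinocytes. Normal mesenteric nodes and spleens would push me the same way, and lesions in Rag-deficient mutants would show that T cells are dispensable.

I must not cull mice over deleted bands in the biopsy DNA. Epidermis should supply that band, while dermis and cartilage supply the floxed one. Sorted B cells and Cre-negative littermates will reveal any inherited deletion.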